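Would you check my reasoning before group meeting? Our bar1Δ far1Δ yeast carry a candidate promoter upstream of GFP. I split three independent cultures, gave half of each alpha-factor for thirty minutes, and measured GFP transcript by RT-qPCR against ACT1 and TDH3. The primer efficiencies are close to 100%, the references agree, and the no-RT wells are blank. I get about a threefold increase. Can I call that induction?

Yes, provided your biological replicates agree. A threefold change is ambiguous when the readout is reporter protein per cell, because pheromone can raise that by a similar amount even from constitutive promoters. You measured transcript relative to other transcripts, so extra protein per cell does not enter your number. The ordinary calculation applies.

Average the technical replicates first. For each sample, subtract the mean Ct of the two references from the GFP Ct to obtain ΔCt. Within each split culture, subtract the untreated ΔCt from the treated ΔCt to obtain ΔΔCt. Find the mean and confidence interval across your three cultures on that scale, and then convert them using fold change = 2^(−ΔΔCt).

If the interval excludes one, report that alpha-factor induced the reporter transcript about threefold relative to ACT1 and TDH3. Show the three individual values, and give the dose and time. As with any relative qPCR, the claim concerns abundance compared with the references. You need no size correction or additional reporter strains to make it.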